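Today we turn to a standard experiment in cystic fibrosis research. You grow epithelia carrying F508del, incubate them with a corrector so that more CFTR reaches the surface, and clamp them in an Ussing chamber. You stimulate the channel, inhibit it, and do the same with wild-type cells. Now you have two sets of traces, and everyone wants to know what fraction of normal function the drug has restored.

Before you divide one by the other, read the buffer recipe and look for phosphate. If it is missing, your lumacaftor-rescued current may be some two and a half to four times too small. Other correctors, including triple therapy, lose current too. Won't the control take care of that? No, because wild-type current barely changes. Your numerator shrinks and your denominator stays put. You can have beautiful traces, perfect inhibition and plenty of phosphate back in the incubator, and still understate the rescue.

So, step one, give both baths 1.24 millimolar dibasic and 2.4 millimolar monobasic potassium phosphate. That brings 4.9 millimolar potassium, so take the equivalent out of your KCl. Keep the calcium stock apart, mix, set pH 7.4 at 37 degrees, and make sure nothing has precipitated.

Step two, leave sodium on the apical side, or you lose the whole benefit. We suspect that sodium-driven phosphate uptake helps the mutant open. Build your gradient with sodium gluconate, and let amiloride deal with sodium channels.

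Step three, use those same solutions for corrected, vehicle and wild-type cells. Measure what CFTRinh-172 takes away, because triple-treated cells pass current even before forskolin. Divide corrected by wild-type, multiply by a hundred, and show vehicle next to it.

Step four, test this yourselves, since the evidence is sparse and nobody knows the best concentration or what it means for patients. Compare inserts with and without phosphate at the same potassium, chloride and ph. Corrected cells should gain, and wild-type should not.

Step five is the shortcut. Pipette pH-matched phosphate into an apical bath that lacks it, allow ten minutes, then add the inhibitor to distinguish CFTR from phosphate transport current.

And your old phosphate-free data? State the condition, call them likely underestimates, and measure again. There is no universal conversion factor.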